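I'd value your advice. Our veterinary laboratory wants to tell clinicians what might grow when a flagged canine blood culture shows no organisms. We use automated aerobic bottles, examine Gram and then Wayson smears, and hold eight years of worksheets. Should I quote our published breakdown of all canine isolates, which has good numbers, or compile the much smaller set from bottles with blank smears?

What catches my attention is that your second examination can fail for the same reason as your first. Errors then cluster in particular classes, and the cases left over stop resembling the whole. People studying protein export face a related trap: several cargoes released from one type of tether may all look delayed, possibly because release itself is slow. They need a cargo without that tether.

Your stains both rely on cells being in the drop, and culture provides your independent measurement. The published breakdown could overstate easily seen bacteria and steer clinicians away from an uncommon organism that regularly hides.

Compile the smaller set. In adult human cultures, yeasts, especially Candida albicans, account for around half of the organisms neither stain reveals, perhaps because they are scanty or clumped. The evidence is from one centre, and dogs may differ, so treat yeasts as something to check.

From the original worksheets, count each group's isolates seen on Gram (G), only on Wayson (W), and on neither (M). Calculate W/(W+M) for rescue and M/(G+W+M) for double misses. Give clinicians each group's share of all double misses, with confidence intervals, and say if the ranking remains uncertain.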